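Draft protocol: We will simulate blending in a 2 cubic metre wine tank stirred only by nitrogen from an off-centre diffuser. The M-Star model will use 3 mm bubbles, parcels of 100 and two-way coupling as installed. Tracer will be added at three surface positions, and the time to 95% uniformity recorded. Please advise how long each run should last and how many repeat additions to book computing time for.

Comments: Both numbers depend on turnover time, and your turnover is powered by something represented in batches. A model can contain every member of a batch yet pass on only part of their combined force. The resulting slowness is systematic, so repeats cannot average it away.

Under the square-root scaling that M-Star has shipped with, each hundred nitrogen bubbles would push the wine like ten. In pilot airlifts, even parcels of 50 lose about half the circulation while kLa looks normal. The size of the loss in an open plume is uncertain, but I suspect that you would overbook the computer, overestimate blending time and prescribe needless sparging. Settle the force scaling before the schedule.

1. Read the third-law coupling exponent in your installation, and set it to 1 to transmit the full force.
2. Compare parcels of 50 and 100 with individual tracking, in a smaller tank if necessary. Mean velocity and holdup should each agree.
3. Look for an unstable surface or local gas fractions above one, especially before moving to industrial tanks, where full coupling can overload single cells.
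4. Check the chosen exponent and parcel size together against measured circulation and holdup.
5. With those settings, run one addition to uniformity to fix the duration, then a few more, and choose the number of repeats from their scatter.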